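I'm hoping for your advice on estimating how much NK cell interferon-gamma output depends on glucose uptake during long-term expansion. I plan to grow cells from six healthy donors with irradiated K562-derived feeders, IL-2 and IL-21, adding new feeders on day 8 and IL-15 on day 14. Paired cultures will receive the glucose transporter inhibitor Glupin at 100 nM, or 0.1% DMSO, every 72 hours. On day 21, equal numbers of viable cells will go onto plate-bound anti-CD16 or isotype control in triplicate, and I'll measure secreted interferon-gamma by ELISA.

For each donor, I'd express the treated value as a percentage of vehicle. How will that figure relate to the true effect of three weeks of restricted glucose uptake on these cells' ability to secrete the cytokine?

Let's write treated over vehicle on the board and see what cancels. Donor, feeder schedule, cytokines, antibody coating and ELISA calibration are shared, as is solvent, provided Glupin also arrives in 0.1% DMSO. Plating equal viable numbers removes differences in expansion, and the isotype wells let us subtract background secretion in each arm.

Could the treated cells escape by making other transporters? To erase the restriction, they would need to restore most of their uptake through a route Glupin misses. Activated NK cells rely mainly on GLUT1 and GLUT3, and Glupin targets both, so switching between them offers little escape, particularly with fresh drug every 72 hours. Partial compensation is plausible, but wholesale replacement is unlikely. Any such adaptation is also part of how cells respond to three weeks of restriction, so it belongs in our answer.

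Next we ask whether equal viable counts mean equal NK counts. If treated cultures expand less, leftover feeders could make up a larger share of them, and that error wouldn't cancel. To fake a 20% fall, though, feeders would need to account for roughly an extra fifth of the plated cells. They are irradiated, readily killed by NK cells and last added thirteen days earlier, so very few should remain.

We should therefore expect the background-corrected percentage to track the true effect reasonably well, without a large built-in bias in either direction. A value of 60% would mean roughly 40% less CD16-triggered interferon-gamma per viable cell, while a value near 100% would mean that this capacity is preserved under this degree of inhibition. If we stimulate both arms in the same fresh, drug-free medium, we are measuring the lasting effect of the expansion conditions. We should report cell yield alongside it, since a culture can produce fewer cells that each secrete normally.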